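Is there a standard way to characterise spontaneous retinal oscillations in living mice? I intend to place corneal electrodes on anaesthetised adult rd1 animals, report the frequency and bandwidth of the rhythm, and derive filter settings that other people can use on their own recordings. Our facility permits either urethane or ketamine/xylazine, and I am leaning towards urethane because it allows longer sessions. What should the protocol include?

**Best answer:** Begin by finding out how the filter's users will anaesthetise their mice, because there is no single rd1 frequency. In adults, urethane yields a corneal peak around 7-8 Hz with a width near 1 Hz. Ketamine/xylazine yields roughly 10-15 Hz with a width near 5 Hz. Settings from the former sit too low and cover too little for the latter.

1. Calibrate under the users' protocol. For ketamine/xylazine, inject 87.5 and 10 mg/kg respectively, intraperitoneally, allowing about an hour with spontaneous breathing. Leave out benzodiazepines.
2. Match their animals' ages. Under that mixture, the centre climbs from about 10 Hz in young rd1 mice to about 14 Hz at six months.
3. Record in the dark, average spectra from five-second segments, and fit log power with a background plus Gaussian peaks.
4. Check each peak against logged breathing and heartbeat, discarding any that follow them.

Neither spectrum has been established as the better guide to an awake mouse, so awake users need an awake calibration. Choose urethane if your users share that protocol, and publish every setting with its anaesthetic and age.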